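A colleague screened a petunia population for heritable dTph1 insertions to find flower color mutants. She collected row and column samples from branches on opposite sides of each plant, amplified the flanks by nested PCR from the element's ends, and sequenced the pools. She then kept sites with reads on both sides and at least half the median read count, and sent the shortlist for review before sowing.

Junctions amplify with enormously different efficiencies, even at the two ends of one insertion, but each behaves consistently between pools. Her filters therefore remove real mutants that happen to amplify poorly. She should return to the unfiltered sites, sum both ends, normalize for pool totals, and keep anything above a low background floor in exactly one row and one column. Because the branches were separate, that agreement argues against a somatic sector, even with only one junction. Genotyping seedlings, including those from weak and one-ended calls, will check transmission.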